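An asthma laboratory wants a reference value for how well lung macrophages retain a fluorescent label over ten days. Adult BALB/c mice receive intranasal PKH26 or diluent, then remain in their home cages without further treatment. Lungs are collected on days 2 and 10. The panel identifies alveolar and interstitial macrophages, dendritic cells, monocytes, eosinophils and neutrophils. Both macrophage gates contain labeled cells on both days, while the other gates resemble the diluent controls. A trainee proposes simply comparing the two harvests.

Question 1. Does the trainee need an intermediate harvest before trusting the comparison?

No. An extra harvest matters when labeled mice go through allergen challenges or another burst of macrophage turnover. During challenges, dendritic cells can become positive for a short time, possibly through engulfment, while monocytes and granulocytes remain negative. Early and late samples can then miss the episode. These mice received nothing after labeling, so there is no challenge period hidden between the harvests. Specificity has been checked on both days that enter the calculation, and the trainee can proceed.

Question 2. How should the comparison be carried out?

First, gate live, single leukocytes in the same way on both days. Second, define every population before displaying PKH26, using CD64 and MerTK to distinguish macrophages from dendritic cells and Siglec-F to distinguish alveolar from interstitial macrophages. Third, set a threshold for each population from the diluent mice, since alveolar macrophages are especially autofluorescent. Fourth, record each mouse's labeled count and calculate its labeled fraction as positive cells divided by all cells in the gate. Fifth, document that the non-macrophage gates are near background. Finally, divide the mean day 10 fraction by the mean day 2 fraction for each macrophage compartment, and report the variation among mice. A ratio near one, with steady counts, indicates that labeling has persisted.

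Question 3. Would incomplete labeling or the interstitial signal invalidate the reference value?

Neither would. Around a fifth of resident macrophages may be unlabeled from the outset, which is why the comparison uses a measured baseline. Intranasal dye can also label cells in the interstitial gate. How much of that signal reflects stray alveolar cells is uncertain, so inspect Siglec-F on the positive events. Report the two compartments separately, and describe the result as retention in untreated mice.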